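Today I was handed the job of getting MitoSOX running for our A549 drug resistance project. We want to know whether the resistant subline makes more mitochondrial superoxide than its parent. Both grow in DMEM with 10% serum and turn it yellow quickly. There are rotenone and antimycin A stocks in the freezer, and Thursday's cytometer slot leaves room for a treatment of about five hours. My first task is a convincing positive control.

That yellow medium suggests heavy glycolysis, which matters here. If I simply spike the flasks, five hours of inhibitors may leave the signal near baseline, and more antimycin is unlikely to rescue it. I need to take glucose away during treatment. Neither change does much by itself in such cells, but together they can raise the signal sharply. Presumably glucose keeps ATP and antioxidant NADPH topped up, though that is only a hypothesis.

I'll grow the cells normally until Thursday. Meanwhile I need glucose-free DMEM with the usual glutamine and cystine, plus dialyzed serum, since our regular serum would put back about 0.5 mM glucose.

Into that go 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so I'll set up 1–10 µM wells too and settle on the least that works. I'll aspirate, rinse twice with warm PBS, add the mixture, and leave it for 4–6 hours. Then I'll load 5 µM MitoSOX for 30 minutes, wash, and go straight to the cytometer. Our HBSS contains glucose, so I need another staining buffer. If the microscope shows dye outside mitochondria, I'll use less.

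Will A549 actually need this? Support is thin and labs disagree, so I should find out directly by running vehicle and inhibitors in both media.

Survival worries me too. A549 has abundant SLC7A11, and such cells can die by disulfidptosis within this very window once glucose is gone. I'll add an earlier harvest and a viability dye that my panel can separate from MitoSOX, then pick the earliest time with a clear rise in the live-cell median.

Later I'll overexpress SOD2, which should largely erase a real superoxide signal. Dying cells alone would tell me nothing about superoxide.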